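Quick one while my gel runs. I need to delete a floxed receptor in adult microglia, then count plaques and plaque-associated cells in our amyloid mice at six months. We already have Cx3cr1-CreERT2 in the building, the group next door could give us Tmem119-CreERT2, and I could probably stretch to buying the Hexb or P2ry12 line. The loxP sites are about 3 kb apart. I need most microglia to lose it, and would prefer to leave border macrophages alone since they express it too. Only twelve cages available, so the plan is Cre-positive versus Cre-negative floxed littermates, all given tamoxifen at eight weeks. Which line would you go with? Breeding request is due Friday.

I'd use Cx3cr1-CreERT2, but change your controls. It is the most dependable of the four across 3 kb, where Tmem119, Hexb and P2ry12 risk leaving many microglia undeleted. However, the common Cx3cr1 lines replace one copy of the gene, and losing that copy may itself alter plaque load. Comparing Cre-positive with Cre-negative mice would confound that with your deletion.

Instead, compare flox/flox with receptor wild-type mice, all carrying one Cre copy and the amyloid transgene, and all given tamoxifen. Crossing Cre/Cre flox/+ with amyloid-positive flox/+ gives littermates, but only one pup in eight falls into each group. With twelve cages, I'd run parallel flox/flox and wild-type crosses from sibling breeders, genotype before weaning and balance the sexes. Giving flox/flox Cre-positive littermates tamoxifen or vehicle is cheaper still, but leaves tamoxifen uncontrolled and risks leaky deletion, particularly with the Littman line.

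Give 75 to 100 mg/kg daily for five days. Monocytes are replaced by undeleted cells within about a month, but long-lived border macrophages stay deleted, which is the price of this choice. Score vascular amyloid separately from parenchymal plaques, since those cells help clear it.

If sparing them is essential to your claim, take Tmem119 from next door, provided a pilot shows enough deletion. It is designed to preserve the endogenous gene, so your original controls become reasonable, though it also hits some meningeal fibroblasts. P2ry12 is worth buying if those express your receptor. I'd skip Hexb, as one copy recombines too weakly.

Whichever you use, check deletion by genomic qPCR or receptor staining on sorted microglia from about three mice a month after dosing, alongside undosed ones. Spare amyloid-negative siblings will do. Don't rely on Ai14, whose short stop cassette recombines much more readily than your allele is likely to.

For Friday, request Cx3cr1 with the Cre-positive control cross included.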